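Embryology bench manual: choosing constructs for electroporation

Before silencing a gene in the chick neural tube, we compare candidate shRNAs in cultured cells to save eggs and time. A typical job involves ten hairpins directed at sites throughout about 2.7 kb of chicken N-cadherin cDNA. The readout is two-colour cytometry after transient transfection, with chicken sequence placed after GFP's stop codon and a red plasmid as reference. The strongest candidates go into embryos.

1. Build several short reporters, covering the sites with native stretches of around 400–650 bp. Attaching the entire cDNA risks underrating hairpins and favouring those that happen to bind near GFP.
2. Omit stretches without sites, but leave a few dozen bases beside each site to preserve local context.
3. Place each stretch, sense-oriented, just past the stop codon of one standard vector, so constructs stay comparable.
4. Pair hairpins with their own stretch and add the red plasmid. Constructs differ in brightness, so each requires empty-vector and non-targeting samples.
5. Two days later, calculate each channel's index as positive percentage times geometric mean. Percent silencing is 100 × [1 − (green index ratio)/(red index ratio)], with both ratios taken against that construct's empty vector. The red term allows for nonspecific shifts.
6. Advance hairpins exceeding roughly 75% whose red ratio is near one.
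7. Graph silencing against distance from GFP, and reposition distant sites that lag. These guidelines are unproven for chicken sequences, so also measure the native transcript in electroporated tissue.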